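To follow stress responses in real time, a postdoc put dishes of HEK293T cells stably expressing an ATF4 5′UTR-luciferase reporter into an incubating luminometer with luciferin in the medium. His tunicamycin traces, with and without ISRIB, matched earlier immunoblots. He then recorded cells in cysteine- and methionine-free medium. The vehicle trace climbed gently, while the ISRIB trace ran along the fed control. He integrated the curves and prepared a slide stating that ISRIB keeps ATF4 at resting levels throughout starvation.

The traces show that the reporter stayed at rest, but the slide makes a claim about a protein he has not measured during starvation. Continuous recording has the same blind spot as an endpoint luciferase assay. Without cysteine and methionine, the construct is only weakly induced, and ISRIB can suppress it entirely while removing just part of the rise in native ATF4. Frequent readings cannot extend a tunicamycin validation to this condition.

He should anchor the recording to blots as follows.

1. Set up replicate fed, starved and tunicamycin dishes, each with vehicle or ISRIB, plus companion dishes in identical media for lysis.
2. Choose the times that matter to the claim, and harvest companions for ATF4 blots at those moments. Pair each blot with the simultaneous light reading, since an integral over hours is not comparable to a single harvest.
3. Read off the fold increase over fed cells before rescaling the traces. A gentle climb offers little scope for resolving partial inhibition.
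4. At each time, evaluate (S − I)/(S − U) for photons and again for loading-corrected bands. Here U is the fed signal, S the stressed signal, and I the stressed signal with drug. Avoid estimates where S barely separates from U, as is likely early in the recording.
5. Present both sets of fractions, and write the ATF4 conclusion from the bands.

Should protein remain elevated, full suppression in the tunicamycin dishes would rule out inactive compound. Sustained phospho-eIF2α would be normal, as it lies upstream of ISRIB's target. Useful follow-ups are a dose titration to find any plateau, assays of ATF4 mRNA and protein stability, and a recording of luciferase without upstream open reading frames to expose general synthesis limits.

Support for this divergence is limited to one line and concentration, with timing a possible contributor. His paired dishes will show how large it is on this instrument.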